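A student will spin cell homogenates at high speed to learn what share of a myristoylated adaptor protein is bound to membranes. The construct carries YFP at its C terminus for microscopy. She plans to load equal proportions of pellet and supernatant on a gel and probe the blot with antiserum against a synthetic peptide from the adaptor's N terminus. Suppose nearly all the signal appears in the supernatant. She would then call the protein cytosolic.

Question 1. Why could that conclusion be wrong?

A serum against an unmodified N-terminal peptide can see unacylated molecules and overlook intact, acylated ones. Gly2-dependent acylation causes this with one serum on short Plasmodium calpain fusions, which makes it a risk to plan for with her adaptor. Acylated molecules are the ones most likely to be on membranes, so the pellet could look empty while holding most of the protein.

Question 2. How should she run the experiment?

She should fractionate cells expressing wild type and cells expressing nonmyristoylatable G2A, saving some unfractionated input from each. She should probe with anti-GFP to measure total protein, strip, and reprobe with the serum. A clearly lower serum-to-tag ratio in the wild-type input than in the G2A input shows that the serum undercounts wild type.

Question 3. Which numbers give the membrane share?

The anti-GFP intensities do, because the distant tag is detected with or without the lipids. She should report the pellet's tag signal divided by the sum of the pellet and supernatant tag signals.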